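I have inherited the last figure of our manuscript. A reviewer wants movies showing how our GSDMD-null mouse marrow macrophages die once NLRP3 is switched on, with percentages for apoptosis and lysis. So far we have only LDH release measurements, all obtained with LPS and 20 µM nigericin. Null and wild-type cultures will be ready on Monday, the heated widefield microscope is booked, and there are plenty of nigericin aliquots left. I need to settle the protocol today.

I should film these cells with 5 mM ATP and save the nigericin for biochemistry. Matching our earlier experiments is tempting, but nigericin can make null cells look necrotic despite active apoptotic caspases. Osmotic swelling is the likely, unproven explanation. Since not every lab sees this, I will pilot both triggers and blot for cleaved caspase-3 and caspase-8.

Both genotypes get three hours of 100 ng/mL LPS, with a caspase-3/7 (DEVD) reporter and 0.1 µg/mL propidium iodide present for the final two. I will capture a baseline, add ATP, and film straight away at three-minute intervals, running past two hours.

Can I just count reporter-positive cells? No, because pyroptosis lights the reporter as well. I need each cell's propidium onset minus its DEVD onset, judged against the wild-type spread. I will call a cell apoptotic if it shrinks and fragments with DEVD clearly first, lytic if it swells with both signals together, and ambiguous otherwise.

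Passing blebs will not count as death. An NLRP3-inhibited well will show what ATP does by itself.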